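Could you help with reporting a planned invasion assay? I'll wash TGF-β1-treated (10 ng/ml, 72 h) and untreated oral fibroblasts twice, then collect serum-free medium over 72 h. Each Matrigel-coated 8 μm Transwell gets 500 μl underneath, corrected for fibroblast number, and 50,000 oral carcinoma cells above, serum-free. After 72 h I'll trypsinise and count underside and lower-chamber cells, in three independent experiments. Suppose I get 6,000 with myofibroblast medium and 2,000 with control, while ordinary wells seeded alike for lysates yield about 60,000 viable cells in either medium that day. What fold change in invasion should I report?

My starting point is 6,000 against 2,000 cells, or 12% and 4% of the 50,000 seeded. Since 72 hours allows several divisions, I first wonder whether the myofibroblast medium simply makes cells multiply faster. To explain a threefold difference, it would need to produce about 1.6 extra doublings, and cells that crossed late would have little time to manage that. Yet the ordinary wells reach about 60,000 in either medium, a net increase of only 1.2-fold in both. Cells on Matrigel or the membrane could behave somewhat differently from those on plastic, but a threefold growth or survival advantage that leaves no trace in those wells seems unlikely.

Next I ask whether anything runs out. Close to nine-tenths of the cells remain uninvaded even in the stronger condition, so the supply above is hardly depleted. Assuming a standard insert of roughly 0.3 square centimetres, 6,000 cells would not fill the underside either. Counting the lower chamber as well captures those that drop off, so I see no ceiling compressing the ratio.

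I also wonder how long the gradient lasts. Soluble factors will diffuse into the upper chamber over three days, so the response may combine directed migration, general motility and matrix degradation. That limits a claim about chemotaxis specifically, but it does not change how many cells crossed the Matrigel.

I would report a threefold increase in invasion with myofibroblast-conditioned medium relative to control fibroblast medium, calculating the ratio within each experiment and showing the spread across the three. Alongside it, I would state that parallel viable counts were about 60,000 in both media at 72 hours. Normalising to those counts gives 10% against 3.3%, which is still threefold, so no growth correction is needed.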